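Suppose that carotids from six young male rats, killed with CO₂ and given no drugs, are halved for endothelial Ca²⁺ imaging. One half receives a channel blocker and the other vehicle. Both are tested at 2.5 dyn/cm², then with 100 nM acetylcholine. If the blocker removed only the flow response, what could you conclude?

Model answer: General toxicity is unlikely, because the treated cells would still answer acetylcholine.

A selective loss could, however, depend on a product used upstream, since products sharing a name can differ in unlisted ways. One lot of the respiration inhibitor antimycin A, for instance, can inexplicably halt cell division that other lots barely affect.

In arteries, the candidate is the euthanasia agent. Pentobarbital as Pentoject, though not as Euthatal, nearly abolishes flow responses despite washing, while sparing acetylcholine responses. Hence CO₂ is the default, and barbiturates need validating against flow.

That artefact requires exposure to the drug, and these rats receive none. The ordinary reading stands: the blocker interrupts a step needed for responding to flow but not to applied acetylcholine.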